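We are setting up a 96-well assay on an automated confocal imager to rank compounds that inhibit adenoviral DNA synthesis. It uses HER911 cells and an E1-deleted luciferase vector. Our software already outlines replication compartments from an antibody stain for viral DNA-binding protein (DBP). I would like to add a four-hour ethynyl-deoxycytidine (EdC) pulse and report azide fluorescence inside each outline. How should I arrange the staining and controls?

Replace the nucleoside before you lay out any plates. In HER911 cells, as in HEK293, EdC leaves viral compartments near background even while the vector replicates. Your vehicle wells would look fully inhibited, and adjusting the copper reaction would not help because the label is missing from the DNA.

Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) between hours 16 and 20 of infection. Treat the wells with 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10, and 0.5% Triton X-100 for 5. Stain DBP in far-red, then apply fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS for 4 hours at 37°C, without copper. You need this particular probe because its intercalation into DNA greatly speeds the reaction. Ordinary tetrazine dyes are unlikely to show anything.

Start with a compound-free plate, titrating VdU up to 50 µM. Proceed once fluorescence within the DBP outlines clearly exceeds that in infected wells given only the probe, and repeat that control on every plate. Keep the readout fixed, since prolonged probe exposure in living VdU-labeled cells itself stalls replication.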